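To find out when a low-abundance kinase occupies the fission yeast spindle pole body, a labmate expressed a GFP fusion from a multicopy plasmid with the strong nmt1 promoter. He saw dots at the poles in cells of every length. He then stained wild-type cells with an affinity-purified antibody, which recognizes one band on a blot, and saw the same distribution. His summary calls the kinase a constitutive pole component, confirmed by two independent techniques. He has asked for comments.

He should tag the chromosomal gene and film living cells before making any claim about timing. Overexpression can keep a brief visitor at the pole all cycle long. The antibody could give the same picture by binding a permanent coiled-coil component that migrates with the kinase, even after affinity purification. Since both errors favor permanence, the agreement validates neither result.

1. Flank mNeonGreen and a resistance cassette with the last 500–700 coding base pairs, omitting the stop codon, and 500–700 downstream base pairs. Add no promoter to the fusion. Transform the linear construct and verify replacement by genomic PCR.
2. If the signal is weak, use two mNeonGreen copies with a flexible linker, encoded with different codons to limit recombination. A stronger promoter would bring back the original problem.
3. Coexpress red tubulin. Take interphase microtubule breakdown as time zero and rapid spindle elongation as the anaphase marker.
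4. Film log-phase cells in low-fluorescence medium with gentle spinning-disk illumination. Start with stacks spanning the nucleus every 15 seconds. Choose random fields so that arrival before mitosis is captured.
5. Score appearance and disappearance in each cell. With event time t, anaphase onset A and cytokinesis C, normalize early events as t/A and late events as (t−A)/(C−A). Negative values precede mitosis. Report means, standard deviations and cell numbers.
6. Compare growth and mitotic duration with the parent, because normal growth can conceal a slower mitosis. Check that the positive fraction of unsynchronized cells roughly matches the fraction of the cycle occupied.

The kinase may prove permanent. If a healthy tagged strain shows only a short visit, he should favor that result and call it "not detectable" at other times, since faint pools can be missed and tags can alter targeting. Evidence that cross-reaction explains such conflicts is thin, so he should test it by staining null or depleted cells.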